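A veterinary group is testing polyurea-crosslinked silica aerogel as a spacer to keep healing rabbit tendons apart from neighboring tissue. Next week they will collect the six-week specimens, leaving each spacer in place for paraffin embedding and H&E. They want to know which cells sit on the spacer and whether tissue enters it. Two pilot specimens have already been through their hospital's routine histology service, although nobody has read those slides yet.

**1. What matters most in the histology request, and why?**

The group should explicitly ask for egg albumin-coated glass. A routine service is likely to use Superfrost, silane or poly-L-lysine slides. This aerogel withstands embedding and sectioning, yet readily lifts from those surfaces as staining begins. The hole resembles a cyst or a resorbed spacer, and the surface cells they want to identify may leave with the material. Albumin can keep it attached all the way to the coverslip. Polymethylmethacrylate embedding with plastic slides also holds it, but the plastic's refractive index degrades the image.

**2. How should they get from retrieval to finished slides?**

They should note each spacer's presence, dimensions and condition at collection, so that later losses can be traced. They should then cut at 5 µm onto albumin, taking extras because the hard material may not slice evenly at first.

Support for the coating is thin, so one rabbit section and one section of unimplanted aerogel should be stained ahead of the rest. Both need inspecting before dewaxing and after coverslipping. Aerogel already absent at the first look was probably lost in cutting or transfer, while aerogel that disappears between looks failed to adhere. A different formulation, frozen sections or immunostaining would need a separate trial.

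**3. How should the slides, including the pilots, be read?**

The reader needs to know each slide's coating. Pilots with gaps should be recut onto albumin. Failing that, the surrounding tissue can be scored, with the spacer area and any torn interface marked not assessable. A gap alone never counts as degradation.

Color, striations, dark patches and unfocused regions should be compared with the unimplanted material, which also takes up stain. Finally, tissue touching the spacer does not prove growth into its nanometer-scale pores, because a light microscope cannot resolve them.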